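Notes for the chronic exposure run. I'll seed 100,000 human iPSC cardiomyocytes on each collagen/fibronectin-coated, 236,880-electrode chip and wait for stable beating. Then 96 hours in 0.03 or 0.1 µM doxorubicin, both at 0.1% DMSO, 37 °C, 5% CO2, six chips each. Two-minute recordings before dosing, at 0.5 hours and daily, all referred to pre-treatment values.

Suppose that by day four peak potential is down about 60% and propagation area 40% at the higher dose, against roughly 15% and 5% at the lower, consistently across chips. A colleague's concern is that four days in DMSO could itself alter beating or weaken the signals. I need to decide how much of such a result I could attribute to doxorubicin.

Let's list what the cells experience besides doxorubicin. DMSO can affect membranes and electrical behaviour, but 0.1% is usually well tolerated, and both groups get the same amount. To explain the result, it would have to cut peak potential by 60% in one group while the other loses only 15%.

Next we have the coating, electrodes, medium and daily handling. Cells can remodel the matrix or loosen their electrode contact, shrinking signals over four days. Referring to baseline doesn't remove that drift, but these conditions are also shared. Unless low-dose doxorubicin somehow protects against a large decline, which is unlikely, solvent and drift together account for at most roughly the 15% and 5% losses.

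So we can attribute most of the high-dose decline to doxorubicin. Raising the concentration from 0.03 to 0.1 µM causes an additional loss of about 45 percentage points in peak potential and 35 in propagation area, and DMSO cannot explain that difference. We would need vehicle-only chips to decide whether the small low-dose changes are drug effects, or to assign the full 60% and 40% to the drug, but the main conclusion stands without them.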